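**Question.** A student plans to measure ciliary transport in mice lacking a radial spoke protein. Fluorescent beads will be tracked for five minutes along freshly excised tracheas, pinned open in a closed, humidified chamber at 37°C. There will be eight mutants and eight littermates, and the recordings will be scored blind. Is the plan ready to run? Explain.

**Model answer.** Drying would be most people's concern, but the chamber is humidified. More interesting is that one component is removed and only the final effect is scored. Such designs understate the component's importance if some other process can deliver the same effect.

For airway tracers, that process can be breathing. Expired air may carry tracer at about 80% of the control rate in anesthetized mice whose cilia cannot move. Not all laboratories find this, so anyone imaging live mice should check against animals measured warm, immediately after euthanasia.

That masking requires air to flow over the mucus. These tracheas are detached from the lungs and lie open in a closed chamber, so there is no expiratory stream to carry the beads. The plan is ready. The student should compare directed bead speeds between genotypes as intended, and read them as cilia-driven transport.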